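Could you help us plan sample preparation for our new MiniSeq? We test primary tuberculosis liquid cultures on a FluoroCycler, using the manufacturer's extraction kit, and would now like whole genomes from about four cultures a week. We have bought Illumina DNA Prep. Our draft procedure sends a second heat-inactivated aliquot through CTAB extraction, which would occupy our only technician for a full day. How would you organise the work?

Pilot your existing FluoroLyse kit, adding ethanol precipitation and an equal-volume AMPure XP clean-up, before committing to CTAB. Alkaline lysis sounds incompatible with tagmentation, which requires double-stranded DNA, but purified FluoroLyse and GenoLyse extracts can both sequence well.

That success does not transfer to every diagnostic reagent. Xpert buffer fails despite high measured yields, so screen extracts by amplifying a mycobacterial target of around 600 bp. The supporting evidence is slim, so split a few cultures between FluoroLyse and CTAB, and switch if library quality, mapping and depth are comparable.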